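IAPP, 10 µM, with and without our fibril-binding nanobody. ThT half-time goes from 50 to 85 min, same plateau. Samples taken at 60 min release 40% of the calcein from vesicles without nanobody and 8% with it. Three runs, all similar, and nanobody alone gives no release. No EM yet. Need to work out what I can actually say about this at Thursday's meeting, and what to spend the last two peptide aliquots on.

You can say that the nanobody lengthens the half-time 1.7-fold without changing the ThT plateau, and cuts leakage at 60 minutes fivefold across three runs. You can't yet claim fewer oligomers, because the reactions were sampled at different stages. Leakage might simply peak later, or the nanobody might mask damaging aggregates.

- Use one aliquot to measure leakage from both reactions at 0.5, 0.75, 1, 1.2 and 2 times their own half-times. A shifted peak suggests delay, while a lower curve suggests protection.
- In that run, also add nanobody to a 60-minute untreated sample just before assaying. Reduced leakage would point to masking.
- Use the last aliquot to repeat this.

Make EM grids from the leftovers, since equal ThT plateaus don't guarantee similar fibrils.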